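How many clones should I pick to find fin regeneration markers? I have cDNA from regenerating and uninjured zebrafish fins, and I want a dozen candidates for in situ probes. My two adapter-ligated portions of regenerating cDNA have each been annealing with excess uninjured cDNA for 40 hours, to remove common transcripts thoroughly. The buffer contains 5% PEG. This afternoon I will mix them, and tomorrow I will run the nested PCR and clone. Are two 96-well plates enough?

The natural move is to mix as planned and add PCR cycles if the yield is poor, but you may have nothing to pick. After 40 hours, annealing has almost stopped, and mixing alone may create too few two-adapter hybrids to amplify. Fresh driver carries no adapters, so it cannot supply them.

Bring PEG to 15% as you mix, using one quarter volume of 55% stock. This restarts annealing. Do not denature, and allow 24 hours at 68 °C. Once you see PCR product, screen one plate and let its hit rate decide how many more you need.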